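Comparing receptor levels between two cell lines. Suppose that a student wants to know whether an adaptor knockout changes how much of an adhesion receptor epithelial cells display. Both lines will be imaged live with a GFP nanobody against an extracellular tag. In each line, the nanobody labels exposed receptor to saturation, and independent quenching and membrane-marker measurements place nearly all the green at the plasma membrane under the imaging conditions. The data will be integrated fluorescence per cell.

An extracellular label becomes ambiguous when a substantial share of it may be inside the cell. The cautionary example is DMA-1 in C. elegans PVD neurons, whose secreted-nanobody reporter fades when the clathrin adaptor AP-2 is lost. A shrinking internal pool is the likeliest cause, although reduced receptor production, delivery or nanobody availability has not been excluded.

The student's cells present no such ambiguity. Their signal is independently located at the plasma membrane in both lines, and labeling is equal. Evidence from the parental line alone would not have sufficed, because a knockout might redistribute the label, but here every condition is covered. Brightness therefore tracks surface abundance.

The analysis is the standard one. Collect whole-cell stacks with identical illumination and detector settings, staying within the linear range. Subtract background measured in cells lacking the tag, and average the corrected intensities within each independent culture. Divide the knockout mean by the parental mean, estimating uncertainty across cultures. A ratio of two should be reported as about twice as much surface receptor per cell.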